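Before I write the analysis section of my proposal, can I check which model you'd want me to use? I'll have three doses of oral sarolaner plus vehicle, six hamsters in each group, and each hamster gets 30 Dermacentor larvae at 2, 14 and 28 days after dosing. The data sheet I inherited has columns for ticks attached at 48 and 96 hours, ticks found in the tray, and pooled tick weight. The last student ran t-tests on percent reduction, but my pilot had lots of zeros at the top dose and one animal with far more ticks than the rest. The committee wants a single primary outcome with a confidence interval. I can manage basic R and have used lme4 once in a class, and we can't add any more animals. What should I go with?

Use a beta-binomial mixed model, with replete larvae recovered per hamster, out of 30, as your outcome. It accommodates zeros and unusually heavy burdens better than t-tests. Don't estimate feeding by subtracting 96-hour from 48-hour attachment counts. Feeding larvae are easily missed and killed ones can stay attached, so subtraction can overstate efficacy.

With one row per hamster per challenge, and dose and day as factors, the glmmTMB package looks much like lme4:

`glmmTMB(cbind(replete, 30 - replete) ~ dose * day + (1 | hamster), family = betabinomial, data = d)`

Give the committee one prespecified comparison, such as percent reduction for the top dose versus vehicle at day 28 if persistence matters most. In emmeans, regrid to the log scale to get the risk ratio and its 95% interval, then convert each using 100 × (1 - ratio).

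Write in these fallbacks:

- If any dose and day combination is all zeros, ordinary intervals fail. Fit the same model in brms with weakly informative priors and report a credible interval.
- If it otherwise won't converge, analyze the primary day alone without the random effect.
- If one animal is extreme, keep it and show a sensitivity analysis without it. Measure plasma drug if possible, since one underdosed hamster can produce every survivor.

Treat attachment counts, weight per tick and molted nymphs per hamster as secondary. Add live/dead columns, split tray counts into flat and replete, and collect twice daily until feeding ends. Check that every vehicle hamster yields repletes, and try the code on your pilot first if it recorded them.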